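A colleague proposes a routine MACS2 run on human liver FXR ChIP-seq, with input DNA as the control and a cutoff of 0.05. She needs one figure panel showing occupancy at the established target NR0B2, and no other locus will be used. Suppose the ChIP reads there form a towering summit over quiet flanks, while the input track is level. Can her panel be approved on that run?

Yes. The choice of control needs scrutiny when conclusions rest on weak peaks or a whole list. In one human liver FXR dataset, input multiplies MACS2 calls about eightfold, which is why catalogues warrant calling both ways and checking the additions for the binding motif. Her panel rests on a single towering site that passes whether background comes from the input or from the ChIP itself. Marginal peaks gained elsewhere cannot change that answer. She should run the standard call with input and make the figure.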